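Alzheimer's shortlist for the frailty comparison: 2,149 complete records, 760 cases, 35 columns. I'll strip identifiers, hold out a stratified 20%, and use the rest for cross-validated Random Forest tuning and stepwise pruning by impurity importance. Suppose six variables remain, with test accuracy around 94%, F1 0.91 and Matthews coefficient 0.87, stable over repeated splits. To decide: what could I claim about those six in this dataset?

The holdout will contain about 430 records, including 152 cases. Always predicting no disease would score about 65%, so 94% is a large gain, with sampling uncertainty of roughly two percentage points either way. The F1 and Matthews values show that class imbalance isn't carrying the score. Tuning and pruning use only training records, so the test is fair.

Could pruning have thrown away useful information? Possibly, but that would only mean a larger model might do somewhat better, and there are just six points left to gain. It would matter if I claimed to have found the best achievable accuracy, or that the dropped variables were uninformative. My claim is that these six are enough for good classification, and their held-out performance measures that directly. Stability across splits argues against a lucky partition.

I can claim that, in this dataset, these six variables are sufficient for a Random Forest to distinguish Alzheimer's cases from non-cases with about 94% accuracy, F1 0.91 and Matthews coefficient 0.87. They go forward as the shortlist for the frailty comparison.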